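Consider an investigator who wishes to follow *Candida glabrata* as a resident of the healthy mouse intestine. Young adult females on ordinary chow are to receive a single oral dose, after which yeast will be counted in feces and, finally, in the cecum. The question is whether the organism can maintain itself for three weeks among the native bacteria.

Antibiotic conditioning would alter those bacteria and may be unnecessary, since untreated mice can retain roughly 10³ CFU per gram of cecum for that long. Laboratories differ, however, and some observe elimination within a fortnight. Begin with a few cages on plain water, gavaging 10⁸ viable cells. Culture undiluted fecal homogenates through day 21, and then the cecum, because successful colonization may yield only a handful of colonies. Accept disappearance as real when the inoculum was viable and the plating sensitive. Scale up once most animals show steady carriage to the end and saline controls remain negative.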